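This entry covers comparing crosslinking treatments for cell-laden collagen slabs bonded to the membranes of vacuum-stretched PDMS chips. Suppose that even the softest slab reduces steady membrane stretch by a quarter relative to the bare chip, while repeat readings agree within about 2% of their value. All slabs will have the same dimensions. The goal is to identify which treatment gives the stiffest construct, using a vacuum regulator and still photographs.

1. Compare the change in stretch with the scatter, since that decides whether a static test is adequate. Soft epithelium such as mature Caco-2 can escape that test yet slow recoil, an effect that varies among labs and needs a local cell-free check. Here, the smallest reduction is more than ten times the scatter, so static stretch readily detects the slabs.
2. Measure each chip before bonding its slab. This keeps differences between chips from being credited to the treatment.
3. Apply several vacuum levels and let the membrane settle at each, because the comparison needs steady values. Refocus and photograph.
4. Calculate strain as (d − d₀)/d₀, where d and d₀ are the stretched and resting distances between the same membrane features.
5. Fit strain against vacuum magnitude over the linear range. The slope, C, is the assembly's compliance.
6. Calculate C(bare)/C(with slab) − 1 to express the added stiffness relative to the chip. Matching slab dimensions make this a fair comparison.
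7. Average over replicate chips, and select the treatment with the greatest added stiffness.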